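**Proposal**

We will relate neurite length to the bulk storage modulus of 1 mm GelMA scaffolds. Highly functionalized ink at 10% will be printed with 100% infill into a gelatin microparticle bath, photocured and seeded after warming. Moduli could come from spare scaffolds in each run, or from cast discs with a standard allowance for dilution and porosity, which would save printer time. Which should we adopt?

**Review**

The second option characterizes one kind of sample through another. A conversion of that sort preserves the reference's properties even where the real sample has lost them. Food testing offers a warning: an egg assay's recovery falls at trace levels, for reasons unknown, so a correction obtained at high levels understates contamination, however well the replicates agree.

Your cast discs would be equally reassuring and equally unrepresentative. The allowance predicts about threefold softening, which would leave your moduli several times too high. You would credit neurites with growing at a stiffness that you never supplied.

Please use the spare scaffolds. Even at full infill, this route can give a modulus below one-sixteenth of the cast value, with about twice the swelling. Pores left by melted bath particles are the probable explanation. The evidence comes from one laboratory, so divide by 15–20 only for planning. Budget for three independent print batches, and measure them after bath removal alongside castings, at 37 °C, 1% strain and 0.1 rad/s. Repeat during culture, since growing cells may soften the scaffolds further, and plot neurite length against the printed values.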